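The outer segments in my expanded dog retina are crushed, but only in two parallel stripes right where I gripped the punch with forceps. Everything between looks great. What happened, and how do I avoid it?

The forceps crushed them. Two parallel stripes at the grip site match the two tips, and outer segments are delicate enough to collapse under very light pressure, even after fixation. The gel then preserves and enlarges the damage. Since everything between looks great, your fixation and expansion need no changes.

Next time, move the punch without squeezing it:

- Transfer it in a drop of buffer using a plastic pipette cut wider than the punch. Rinse the pipette with 1% BSA first so the retina doesn't stick.
- Keep it in one well and exchange the solutions around it, pipetting against the wall.
- To position it for gelation, float it onto a small spatula and nudge its edge with a wet, fine brush. Use a spacer slightly thicker than the tissue so the coverslip doesn't press on it.
- If you need forceps, hold only attached sclera or a spare margin that you'll trim away. A slightly larger punch gives you room for this.

You can still use the gels you have. Exclude both stripes and a margin where the outer segments lean or look distorted, apply the same rule to every sample, and quantify the intact tissue between them.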